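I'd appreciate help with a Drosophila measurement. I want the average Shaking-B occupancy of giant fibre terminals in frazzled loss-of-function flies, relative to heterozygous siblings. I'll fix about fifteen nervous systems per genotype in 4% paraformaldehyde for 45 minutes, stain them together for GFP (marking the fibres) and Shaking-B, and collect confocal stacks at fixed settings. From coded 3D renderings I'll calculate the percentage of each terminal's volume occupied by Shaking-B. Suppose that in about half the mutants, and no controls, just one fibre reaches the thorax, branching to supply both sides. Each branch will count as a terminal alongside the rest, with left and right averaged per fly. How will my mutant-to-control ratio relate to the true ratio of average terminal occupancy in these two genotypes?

Let's draw three flies: a control with two fibres, a mutant with two fibres, and a mutant with one fibre that branches to both sides. Each has a left and a right terminal. When we average the sides and then the flies, every terminal gets equal weight, and the fly remains our independent unit.

Now we might worry that a single neuron spreads its Shaking-B over two terminals and drags down the mutant average. Let's take an extreme illustration, with controls at 10% occupancy, two-fibre mutants at 6%, and branched mutants diluted to 3%. If half the mutants are branched, the true mutant average is 4.5% and the true ratio is 0.45. Our procedure also gives 0.45. Any dilution is a real property of those terminals, so it belongs in the quantity we want. It would matter for a claim about protein output per neuron, or about why occupancy falls, but dropping those flies here would give 0.60 and misrepresent the genotype.

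We could also introduce error by including the crossing stretch of axon in a branch's volume, which would inflate the denominator only in mutants. Using the same anatomical boundaries for every terminal deals with that, and is an ordinary part of the segmentation. Shared staining and fixed imaging settings then let us apply a common Shaking-B threshold.

Our measured ratio should therefore approximate the true ratio of average terminal occupancy, with no systematic bias from counting the branches. We should keep them in and average per fly as planned. Showing branched and two-fibre mutants with different symbols would add information, but the pooled mean answers the question.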